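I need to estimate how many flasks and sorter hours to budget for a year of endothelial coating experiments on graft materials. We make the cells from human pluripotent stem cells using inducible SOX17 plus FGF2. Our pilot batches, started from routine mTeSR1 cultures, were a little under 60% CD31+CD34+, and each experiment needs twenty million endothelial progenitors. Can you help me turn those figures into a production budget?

A budget built on that percentage could commit you to sorting you do not need. Purity depends partly on the medium used before induction, and albumin-free E8 can raise it to around 90%. First grow cells in E8 for about three passages, then convert them beside mTeSR1 cultures with identical induction and harvest timing. This check is necessary because the gain is established for only one line. Calculate flasks as twenty million divided by the measured double-positive cells per flask, and budget for sorting only if purity remains inadequate.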